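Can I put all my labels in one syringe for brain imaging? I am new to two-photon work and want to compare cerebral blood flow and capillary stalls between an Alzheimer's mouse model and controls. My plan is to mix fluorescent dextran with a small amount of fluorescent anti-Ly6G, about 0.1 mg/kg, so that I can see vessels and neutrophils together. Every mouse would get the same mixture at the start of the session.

Use two syringes. Give dextran first, measure flow, and count stalls as dark cells that stay put. Report those values, adding anti-Ly6G afterwards to identify the cells. Although that dose spares neutrophils, it can boost flow in amyloid mice, probably by reducing adhesion. Controls have almost nothing to unblock, so giving everyone the same mixture could partly erase your difference. The evidence is modest and not every lab finds this, so see whether it happens in yours: reimage the same vessels after antibody or vehicle in both genotypes.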